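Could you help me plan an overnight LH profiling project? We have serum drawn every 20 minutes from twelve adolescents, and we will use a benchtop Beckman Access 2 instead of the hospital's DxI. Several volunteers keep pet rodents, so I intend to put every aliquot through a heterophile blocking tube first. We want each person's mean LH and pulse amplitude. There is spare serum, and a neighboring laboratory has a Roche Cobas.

Build the profiles from untreated serum. The Access 2 uses the same LH assay design as the DxI, so blanket pretreatment carries the same risk. Most treated sera read about the same, but a fair minority can come out two to forty times too high. That could inflate means and distort amplitudes, and you cannot assume that the error is constant through one person's night.

First, confirm the goat anti-mouse component in your reagent insert. Its interaction with mouse antibodies in the blocker is the suspected cause.

Next, address the rodent concern by sending untreated serum from every volunteer to the Cobas. Establish the usual offset, which may put Beckman roughly a fifth lower, and pursue anyone far outside it.

If you still want the tubes, pilot them on several time points per volunteer and several interference-free controls, since evidence for serial sampling is lacking. Measure everything with and without treatment on both instruments. Flag samples where |treated/untreated − 1| exceeds 2.8 times your fractional coefficient of variation. An Access increase that the Cobas does not share should never enter a profile.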